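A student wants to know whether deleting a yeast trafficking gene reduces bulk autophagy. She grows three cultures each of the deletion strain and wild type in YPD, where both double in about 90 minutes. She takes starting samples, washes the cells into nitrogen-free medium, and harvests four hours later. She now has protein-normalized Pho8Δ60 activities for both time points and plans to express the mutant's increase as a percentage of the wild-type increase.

The four hours being measured were spent without nitrogen, when yeast barely divide. To see why this matters, let S be activated reporter per unit protein, f the autophagic flux, and k the growth rate constant. Delivery adds signal and growth dilutes it, giving

dS/dt = f − kS.

In fed cultures, k = ln 2 / doubling time, and S plateaus at f/k. Fast growth can then hold a constitutively active mutant close to background. That is the circumstance in which arresting division with hydroxyurea is useful.

Here k is approximately zero, so the equation reduces to dS/dt ≈ f. Integration gives

S(4 h) − S(0) ≈ mean flux × 4 h.

Subtracting the starting reading also removes constant assay background. Because both strains starved for the same time, the ratio of their increases approximates the ratio of their mean fluxes. Their earlier doubling time does not enter the result.

Her plan is sound and needs no arrest. She should calculate each culture's increase, divide the mutant mean by the wild-type mean, multiply by 100, and report the uncertainty from her replicates.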